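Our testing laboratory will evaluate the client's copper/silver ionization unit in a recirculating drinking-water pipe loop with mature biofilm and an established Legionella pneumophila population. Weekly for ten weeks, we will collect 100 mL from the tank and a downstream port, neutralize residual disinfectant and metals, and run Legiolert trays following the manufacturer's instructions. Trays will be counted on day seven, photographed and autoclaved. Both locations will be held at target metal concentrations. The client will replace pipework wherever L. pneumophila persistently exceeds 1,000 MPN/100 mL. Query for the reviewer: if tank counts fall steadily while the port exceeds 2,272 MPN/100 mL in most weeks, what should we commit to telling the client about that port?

A Legiolert tray records which wells turn brown or turbid. A result above 2,272 MPN/100 mL means that every well did so, whereas replacing pipework requires that the growth be L. pneumophila. Saturation itself is harmless to that decision, because the ceiling lies well above 1,000. It could conceal a substantial decline at the port, but dilution is unnecessary for establishing an exceedance.

Disagreement between the locations is also credible. Biofilm can shelter Legionella and shed it downstream while suspended cells in the tank die. Inadequate metal delivery is excluded by the maintained concentrations, and continued killing in the bottle is addressed by neutralization and would lower counts anyway.

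The weaker link is between a positive well and the organism's identity. The medium is selective, but other water bacteria, including some Pseudomonas, can produce a positive appearance when sufficiently abundant. Ten weeks of metal exposure could favor tolerant members of a mature biofilm, and the port would sample them most heavily. Surviving Legionella and breakthrough by other organisms could therefore give the same pattern. Weekly repetition would reproduce either, photographs cannot reliably distinguish them, and autoclaving destroys the evidence.

The established population makes real persistence more likely, but finding Legionella somewhere in a tray would not validate its count. Exceeding 1,000 requires most of the small wells to be true positives, so identification must cover a representative set individually.

Commit to reporting a presumptive exceedance, probably real but at risk of inflation by other bacteria. Before autoclaving over-limit port trays, subculture representative large and small positive wells on selective Legionella agar and identify the growth to species. Tell the client that the port meets the replacement criterion only where the confirmed fraction supports counts persistently above 1,000 MPN/100 mL.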